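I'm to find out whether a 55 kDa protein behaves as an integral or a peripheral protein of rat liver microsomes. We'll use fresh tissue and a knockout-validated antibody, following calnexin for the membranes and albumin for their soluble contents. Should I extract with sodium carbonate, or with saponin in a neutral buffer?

Antibody specificity would be the first worry, but the knockout validation covers it. More interesting is that I'm inferring location from joint recovery, as when gut bacteria in a ground-up ant get assigned to its surface.

For that error, the neighbouring compartment has to stay in the sample. It does in mammary organelles, where carbonate leaves some of the densely packed casein with the membranes. But liver microsomes with soluble contents are carbonate's textbook case: the vesicles open into sheets and empty. Neutral saponin would also leave many peripheral proteins attached, defeating my purpose.

I'll use 0.1 M sodium carbonate for 30 minutes on ice, pellet the membranes, and blot equal shares of pellet and supernatant as usual.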